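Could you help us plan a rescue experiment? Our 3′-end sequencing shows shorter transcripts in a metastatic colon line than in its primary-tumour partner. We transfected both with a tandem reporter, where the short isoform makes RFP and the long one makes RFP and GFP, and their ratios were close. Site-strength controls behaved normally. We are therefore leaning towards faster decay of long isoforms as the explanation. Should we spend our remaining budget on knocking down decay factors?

Integrate the reporter with piggyBac and repeat the comparison before ordering those knockdowns. Your case for decay depends on cleavage being similar in the two lines, and transient reporters can miss a real difference even when their site-strength controls work. Once integrated, the same reporter may agree with your sequencing.

Start with a weak proximal site and a strong distal site, since a strong proximal site leaves little GFP to measure. Clone this cassette between piggyBac repeats with a doxycycline-responsive promoter, supplying rtTA and a resistance marker. Make a companion control that omits the proximal site.

Next, co-transfect with transposase to create three independent polyclonal pools per construct in each line, giving twelve altogether. Select for approximately two weeks. Alongside them, passage cells transfected without transposase and left unselected. When doxycycline no longer makes those cells fluoresce, you can regard free plasmid as cleared. Please don't replace this stage with a low-dose transfection, because we do not know that copy number causes the masking.

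Sample a pilot between 24 and 72 hours to confirm a stable ratio, then induce both lines together and collect flow data at about 48 hours. Calculate each pool's median log2(RFP/GFP) within the RFP-positive gate. Remove translation effects by subtracting that line's control value, and use pools as your replicates.

Finally, compare the direction with your sequencing, including intronic sites, where the contrast may be clearer. An optional JTE-607 series from 0.1 to 10 µM should lower the score more steeply in the more active line.

If the metastatic line now scores higher, prioritise cleavage and polyadenylation factors. If the lines still match, measure isoform half-lives before committing to decay. Experience with integration covers very few lines, so a negative result would not rule out a processing difference.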